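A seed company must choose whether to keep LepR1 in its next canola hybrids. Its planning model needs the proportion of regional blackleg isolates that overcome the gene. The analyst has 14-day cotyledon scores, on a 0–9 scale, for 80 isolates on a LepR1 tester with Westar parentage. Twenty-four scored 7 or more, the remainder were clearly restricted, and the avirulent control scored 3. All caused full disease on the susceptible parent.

The model's input follows from how a score forms. As bookkeeping, write S = P − R, where P is disease on the susceptible parent and R is the reduction provided by the gene.

For a virulent isolate, R is near zero. For an avirulent isolate, R depends jointly on isolate and host background. It is around five points in a strong background but can shrink to one or less in a weak one, such as Westar. High S therefore has two possible causes, and a large R for the control does not fix R for other isolates.

It follows that 24/80, or 30%, counts virulent isolates together with any poorly contained avirulent ones. The sample's true proportion could lie anywhere from zero to 30%.

To separate them, make R large wherever recognition occurs. Retest all 24 on Topas LepR1, validated with several avirulent isolates and a virulent one, requiring P above about 8 at day 14. Count those with S near P as V, and enter V/80, listing ambiguous isolates separately.

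The hybrid decision should await that count and field evidence. These effect sizes are thinly supported and cannot substitute for retesting.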